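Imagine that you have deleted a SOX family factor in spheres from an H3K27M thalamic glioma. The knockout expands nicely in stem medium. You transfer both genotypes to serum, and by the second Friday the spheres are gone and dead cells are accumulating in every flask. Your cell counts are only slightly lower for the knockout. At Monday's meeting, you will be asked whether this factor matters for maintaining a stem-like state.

Tell them that the informative part has yet to happen. Controls can flatten, die back for two or three weeks, and then produce fresh floating spheres, while knockouts may never manage it. Stop now and you see only the response they share.

So hold the cultures in 10% serum for four to five weeks at least. You want a million previously unexposed cells per T25, because very few are resistant. Feed without passaging, and give back whatever floats. Then count spheres in ten random fields, and scale the mean by the ratio of flask area to field area. Do that in three independent experiments.

When you harvest at week ten, remember that a control flask can hold two populations. Its attached cells may have silenced your factor, making them resemble knockouts. Pour off the spheres, or mix them in, and you conceal the contrast. Analyze each fraction on its own.

Few lines have been examined this way, so check the timing in your controls. If they never regain spheres, an empty knockout flask tells you nothing.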